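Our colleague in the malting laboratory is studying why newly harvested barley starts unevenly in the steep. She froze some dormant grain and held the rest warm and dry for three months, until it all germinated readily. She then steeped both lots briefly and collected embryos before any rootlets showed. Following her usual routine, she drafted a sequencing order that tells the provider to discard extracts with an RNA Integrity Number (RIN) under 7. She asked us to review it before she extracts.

Replace the discard instruction with a limit based on a side-by-side pilot extraction of both lots. Months of warm, dry storage can lower RIN by roughly two units in fully germinable seeds, and brief steeping cannot be trusted to restore it. That estimate comes from red rice, so barley needs its own measurement. If stored replicates cluster near 6 while dormant controls remain intact, keep them and use one tolerant library method for everything. Report the gap as a treatment effect confounded with dormancy, since filtering or adjusting on RIN could remove the very comparison she wants.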